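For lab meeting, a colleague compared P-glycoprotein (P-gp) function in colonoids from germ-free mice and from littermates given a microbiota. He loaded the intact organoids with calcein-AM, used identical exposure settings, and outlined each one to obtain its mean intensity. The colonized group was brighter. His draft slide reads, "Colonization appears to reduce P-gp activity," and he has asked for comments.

The conclusion should go, even with "appears" in it. Esterases produce calcein fluorescence, and colonization can strongly induce carboxylesterases while also raising P-gp. Greater brightness is compatible with more, less, or unchanged pumping. His outlines also include the lumen, which is where apical-in colonoids send exported substrate.

The slide should read, "Colonoids from colonized mice were brighter; this assay cannot separate hydrolysis from efflux." He should not claim that esterases caused the difference either. That explanation remains unproven, although comparing initial hydrolysis rates in protein-matched lysates would show whether it is credible here.

To continue with his microscope, he should confirm polarity by staining and switch to rhodamine 123, which requires no cleavage. He should outline lumen and epithelium separately and calculate their intensity ratio, with and without tariquidar. The portion removed by tariquidar is what he should compare, mouse by mouse, alongside apical P-gp staining. For a quantitative transport result, he will need bidirectional measurements across intact monolayers on inserts.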